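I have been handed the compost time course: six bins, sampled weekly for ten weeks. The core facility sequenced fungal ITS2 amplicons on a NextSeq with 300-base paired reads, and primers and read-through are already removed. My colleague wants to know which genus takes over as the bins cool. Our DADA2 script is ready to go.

I could miss the winner entirely. If its reads collapse in quality halfway along, filtering and merging will discard them and inflate its competitors. So I will first put every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20, cutting each bad tail where it starts, and give the intact pairs to DADA2 without fixed truncation. The mates must still overlap by 12 bases. I don't know how common this collapse is on a NextSeq, so I will also run the script without window trimming and compare each genus's counts and proportions week by week.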